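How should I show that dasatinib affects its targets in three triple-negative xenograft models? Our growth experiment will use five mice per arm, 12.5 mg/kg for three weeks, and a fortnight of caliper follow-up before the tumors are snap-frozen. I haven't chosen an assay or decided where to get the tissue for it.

Best answer. Your choice turns on the gap between a long treatment and collection. A short plasma half-life makes such tissue look useless, but it describes the blood, and a repeatedly dosed tissue can stay changed much longer. Writing off your endpoint tumors could cost you an unnecessary second cohort.

After this regimen, Src family kinases and their substrates can remain less phosphorylated for one to three weeks. The evidence is limited and the reason unknown, but profile those tumors before dosing more mice.

Label peptides with isobaric tags, then enrich with phosphotyrosine antibodies followed by metal affinity. Correct loading from the immunoprecipitation supernatant, and compare treated with vehicle within each model. Expect Src family sites, CDCP1 and tensin to fall together, along with DDR1 and ephrin receptors. Don't substitute RNA sequencing, which can show no shared response in tumors that still carry this pattern.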